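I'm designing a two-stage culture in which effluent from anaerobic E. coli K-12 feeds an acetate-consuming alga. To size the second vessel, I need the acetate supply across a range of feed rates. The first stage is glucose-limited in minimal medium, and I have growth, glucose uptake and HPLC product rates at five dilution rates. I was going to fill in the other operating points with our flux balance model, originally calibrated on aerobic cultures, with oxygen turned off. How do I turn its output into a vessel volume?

The volume is acetate supply divided by the alga's volumetric consumption rate, but your model will probably misstate the supply until you replace its ATP maintenance.

Growth-associated and non-growth-associated maintenance sum to about 70 mmol ATP/gDW/h in rapidly growing aerobic E. coli. Under fermentation the sum is only about 20 and barely moves with growth rate. The aerobic figure is a residual that probably includes ATP respiration never made. Keep it, and at high uptake the model sends too much carbon to products and too little to cells.

Here is the order I would work in.

1. Convert your measurements to rates per gram dry weight, and set acetate, ethanol and formate aside.
2. For each dilution rate, shut off oxygen and pin growth and succinate secretion to their measured values. Enter your own biomass composition if known.
3. Zero both existing maintenance terms. Search for the ATP drain J at which minimum glucose uptake equals your measurement.
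4. Fit J = NGAM + GAM × μ, where μ is growth rate. Leave both coefficients free, since the slope may nearly vanish.
5. Use NGAM as the maintenance reaction's lower bound. Write GAM into the biomass reaction, adjusting ATP, water, ADP, phosphate and protons together while retaining ATP incorporated as a building block.
6. Compare predictions with the three reserved products. Other groups get mixed results, so let your data decide whether this holds.
7. Audit the ATP budget. In fast growth, production should be near 35 mmol/gDW/h, matching precursor synthesis plus four ATP per amino acid polymerized. Much more suggests maintenance is still too high.

Now simulate your feed range and multiply acetate flux by total first-stage biomass to get mmol/h. Divide the largest supply by measured algal consumption in mmol/L/h to get litres. Refit if you change the sugar or the growth limitation.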